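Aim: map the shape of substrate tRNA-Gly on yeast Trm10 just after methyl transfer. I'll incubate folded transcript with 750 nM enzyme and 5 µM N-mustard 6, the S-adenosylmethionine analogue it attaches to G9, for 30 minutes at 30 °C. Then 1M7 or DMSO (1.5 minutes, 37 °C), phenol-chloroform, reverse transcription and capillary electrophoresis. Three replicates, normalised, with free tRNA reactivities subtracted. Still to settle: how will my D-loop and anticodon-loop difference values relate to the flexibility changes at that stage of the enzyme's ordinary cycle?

Just after ordinary methyl transfer, Trm10 holds methylated G9 beside S-adenosylhomocysteine. The mustard gives a similar arrangement, with the cofactor analogue joined to G9, so that a normally transient complex persists long enough to probe.

One concern is that this bulky adduct distorts the tRNA by itself. While the enzyme remains bound, however, most of that bulk sits in the pocket that normally holds the cofactor, and the unnatural part is a short linker. Some local perturbation around G9 is plausible, but to dominate the D-loop and anticodon-loop values it would have to reorganise the complex, or much of the adducted RNA would have to be released. Tethering the cofactor should favour retention, particularly at 750 nM enzyme. Selective attachment would complicate a comparison of substrates with nonsubstrates, but here the aim is the reacted state of a single substrate.

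A second concern is that the adduct survives extraction and blocks reverse transcription. The link is between RNA and analogue, so phenol-chloroform should remove the protein and leave the RNA in the aqueous phase. Reverse transcriptase then travels from the 3′ end and reads both loops before reaching G9. A strong stop there should appear in both the 1M7 and DMSO samples, costing information at and upstream of G9. That peak and the depleted full-length product should be excluded from normalisation.

Incomplete trapping would mix in unreacted RNA, whether free or bound, and dilute any changes specific to the reacted state. The G9 stop relative to read-through in the DMSO sample gives a rough measure of this.

The difference values should therefore be a reasonable guide to the location and direction of changes in the post-transfer complex relative to free tRNA, with approximate magnitudes. Positive values indicate greater flexibility, while negative values indicate constraint or direct protein contact. They include changes established on binding and retained through transfer, so they describe that stage without isolating the effect of the chemical step.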